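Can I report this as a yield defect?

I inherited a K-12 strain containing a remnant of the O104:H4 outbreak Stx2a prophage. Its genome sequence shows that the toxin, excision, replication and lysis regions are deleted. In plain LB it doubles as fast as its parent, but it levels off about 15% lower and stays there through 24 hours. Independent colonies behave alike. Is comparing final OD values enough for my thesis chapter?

Best answer: Most people would compare blank-corrected final ODs across biological replicates, and that is right here.

The comparison becomes misleading with an inducible outbreak prophage or close relative. Such K-12 lysogens can keep pace with their parent, then crash early in stationary phase to around 10-30% of its final OD, apparently inducing without treatment. You would then check whole curves and phage-to-chromosome copy ratios in each medium before blaming metabolism.

Your remnant lacks the replication and lysis machinery, and your plateau holds. Report the yield ratio with its confidence interval.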